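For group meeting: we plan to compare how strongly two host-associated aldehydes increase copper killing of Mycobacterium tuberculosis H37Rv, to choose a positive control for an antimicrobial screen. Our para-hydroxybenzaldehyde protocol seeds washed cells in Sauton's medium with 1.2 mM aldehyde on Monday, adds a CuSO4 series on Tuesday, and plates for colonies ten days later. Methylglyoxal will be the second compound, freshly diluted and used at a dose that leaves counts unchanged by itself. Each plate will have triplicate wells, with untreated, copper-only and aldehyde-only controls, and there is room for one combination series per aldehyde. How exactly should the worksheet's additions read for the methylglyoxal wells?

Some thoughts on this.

The obvious worksheet would copy the existing one, with aldehyde on Monday and copper on Tuesday. That assumes the aldehyde, or its effect, survives overnight. For para-hydroxybenzaldehyde, a fairly unreactive aromatic compound, the working protocol supports this. Methylglyoxal is a much more reactive dicarbonyl that attacks thiols and amines, and cells detoxify it enzymatically. Sauton's medium has no albumin to soak it up, but it does contain abundant asparagine.

The dose matters here too. An amount that leaves counts unchanged is probably one the bacteria can clear and recover from. By Tuesday, both the compound and any disruption of copper defenses could have faded, so methylglyoxal would look weak because of the schedule. Fresh dilution only secures the starting dose, and the aldehyde-only control would look the same whether it persisted or vanished.

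Might pretreatment be needed for damage to accumulate? Some adducts do persist, but methylglyoxal acts quickly and the copper remains for ten days, so adding them together should capture lasting effects as well as brief ones. Dosing on both days would change the total from the one known to be harmless. With only one series, I favor simultaneous exposure, with moderate confidence since I don't know the lifetime in these cultures. The comparison will then rank two practical protocols, which suits choosing a positive control.

I would have the worksheet read as follows. On Monday, seed washed cells in Sauton's medium without methylglyoxal. On Tuesday, add freshly diluted methylglyoxal to the chosen final concentration, then immediately add the CuSO4 series. Dose the methylglyoxal-only and copper-only wells at that same time, matching volumes with vehicle in all controls. Plate ten days after Tuesday's additions.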